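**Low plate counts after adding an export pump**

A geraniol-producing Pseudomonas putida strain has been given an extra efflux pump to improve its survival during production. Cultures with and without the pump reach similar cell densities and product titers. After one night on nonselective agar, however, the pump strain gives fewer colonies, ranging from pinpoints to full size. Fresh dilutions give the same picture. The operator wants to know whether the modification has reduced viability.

**Possible cause:** The plates may be unfinished. Cells damaged by their product restart growth at scattered times, and mixed colony sizes hint that more are coming. A fixed early reading penalizes whichever strain recovers later, even if more of its cells survive. Repeating the dilutions repeats the error.

**Action:** Return both strains' plates to observation, keeping all dilutions and an uninoculated blank. Store them at room temperature in a loosely closed bag to limit drying. Ink each colony on the base and look for unmarked ones daily. End the count only after neither strain has gained a colony for two days in a row. From plates with about 30–300 final colonies, calculate CFU/mL as colonies / (mL spread × fractional dilution), then divide by total cells/mL.

**Interpretation:** A gap that closes or reverses reflected recovery speed. A gap that persists at the plateau indicates lower culturability.

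**Time required:** Set aside five days initially. This estimate comes from sparse evidence in another species, so extend it if colonies are still arriving.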